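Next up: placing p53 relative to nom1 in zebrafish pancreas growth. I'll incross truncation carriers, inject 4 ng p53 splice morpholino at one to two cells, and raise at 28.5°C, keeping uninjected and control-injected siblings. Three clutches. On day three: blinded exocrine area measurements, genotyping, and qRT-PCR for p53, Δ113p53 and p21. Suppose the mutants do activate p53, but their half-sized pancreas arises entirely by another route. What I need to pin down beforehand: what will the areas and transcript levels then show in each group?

Under this premise, loss of nom1 activates p53 and restricts pancreas growth through separate routes. Knockdown should therefore reduce p53 target transcripts without restoring the pancreas. Both Δ113p53 and p21 report p53 activity, whereas the p53 transcript is a less direct measure because activation occurs largely through protein stabilisation.

Incomplete knockdown could in principle conceal a rescue, since the morpholino is diluted as the embryo grows. Here, however, the defect is stipulated to be independent of p53, so residual activity cannot change the predicted areas. As an alternative explanation of real data, it would require enough remaining activity to preserve the whole defect despite a marked fall in both targets. A 4 ng dose can reasonably remain effective through day three, and targets near sibling levels would make that explanation unlikely.

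Primer position also affects the p53 measurement. An assay for the correctly spliced junction should show a fall, while primers elsewhere may still detect abundant mis-spliced RNA. This affects the reading of that one transcript without changing the overall conclusion.

Uninjected and control-injected homozygous mutants, about a quarter of each clutch, should have roughly half the sibling exocrine area, clearly raised Δ113p53 and p21, and possibly a more modest rise in p53 RNA. Morpholino-injected mutants should remain half-sized, with reduced correctly spliced p53 and both targets falling towards or below sibling levels. Wild-type and heterozygous siblings should have normal areas under all three treatments, with baseline transcripts in the two control groups and reduced correctly spliced p53 and low targets after knockdown. Suppressed targets alongside an unchanged area deficit would support p53 activation downstream of nom1 loss that is not required for the growth defect.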